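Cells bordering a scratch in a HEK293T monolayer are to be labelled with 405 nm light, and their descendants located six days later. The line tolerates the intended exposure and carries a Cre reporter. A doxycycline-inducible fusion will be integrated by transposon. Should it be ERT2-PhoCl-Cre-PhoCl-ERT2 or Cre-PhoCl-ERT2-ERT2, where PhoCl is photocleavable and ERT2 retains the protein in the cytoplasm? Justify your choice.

Model answer: Phototoxicity is the obvious concern, but these cells tolerate the exposure.

The designs differ in whether release takes one event or two. Wherever an inefficient step must happen twice on the same molecule, the finished product becomes disproportionately scarce, even though the reaction is visibly under way.

In the first fusion, Cre cut on one side is still retained by the other. Under stable, inducible expression, this design can turn from green to red yet give no detectable recombination, so the border cells would leave no traceable descendants. The double cut may be responsible, although the construct known to fail is also missing the first 16 residues of Cre.

Choose the second fusion, keeping Cre full length and its N-terminus free. A single break sheds both ERT2 domains, which should be joined by a glycine-serine linker of about seven residues. It still leaks, and leak would put labelled cells far from the scratch, so keep expression low and brief. Start with 2-10 nM doxycycline for 24 hours, wash, and promptly give three 30-second pulses at 0.5 mW/mm², four hours apart. Score a scratched, induced, unilluminated well on the same day to measure the background.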